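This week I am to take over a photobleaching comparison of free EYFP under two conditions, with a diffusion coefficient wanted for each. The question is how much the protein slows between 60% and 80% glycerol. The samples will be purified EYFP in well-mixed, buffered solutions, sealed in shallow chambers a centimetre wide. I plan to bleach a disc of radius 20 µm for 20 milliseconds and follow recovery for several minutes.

Comparing EYFP coefficients takes extra care in nuclei. There the compartment is small, molecules move appreciably during the bleach, and a possible slow pool can shift a single D. Labs differ over that pool, so with nuclei I would simulate the bleach and check every condition.

My samples, however, are purified protein in a large, uniform solution. They contain no chromatin, the side walls are far away, and the bleach takes milliseconds against a recovery of seconds or longer. The simple formula's assumptions hold.

1. I'll bring both chambers to the same temperature and let any flow settle, since glycerol's viscosity is sensitive to temperature and drift would distort recovery.
2. I'll use a low-aperture objective so that the disc is bleached evenly through the chamber's depth.
3. I'll collect prebleach frames, apply the pulse, and image at low power until the curve levels off. The first postbleach frame will confirm the disc's radius, w.
4. I'll subtract background, divide by a distant unbleached region to correct for fading, and normalise to the prebleach signal.
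5. I'll fit the standard uniform-disc recovery curve and obtain the half-time, t½, at which the signal is midway between its postbleach value and its plateau.
6. I'll calculate D = 0.224 × w²/t½. With w in micrometres and t½ in seconds, D comes out in µm²/s.
7. I'll repeat this at fresh positions well away from the edges, and in independently prepared solutions, averaging within each preparation.

A custom simulation would add work without changing the answer, and a second component would be poorly constrained. I will report one D for each glycerol concentration, together with their ratio, its uncertainty and the temperature.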